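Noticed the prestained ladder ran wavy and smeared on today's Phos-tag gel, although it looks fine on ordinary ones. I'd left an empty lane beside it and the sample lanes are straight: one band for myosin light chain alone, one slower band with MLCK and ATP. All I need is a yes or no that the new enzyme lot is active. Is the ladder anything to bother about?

No, the ladder is nothing to bother about, and yes, the new lot is active. A slower band that appears with MLCK and ATP, replacing the band seen with light chain alone, is just what you expect from phosphorylation.

Prestained ladders commonly run wavy or smeared on Phos-tag gels, partly because many contain EDTA, which takes up the metal the Phos-tag needs. Your empty lane kept the distortion away from the samples, and you lose nothing, since ladders don't give reliable molecular weights on these gels anyway.

There is no need to rerun it. Next time you can leave the ladder off and use the untreated light chain as your reference.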